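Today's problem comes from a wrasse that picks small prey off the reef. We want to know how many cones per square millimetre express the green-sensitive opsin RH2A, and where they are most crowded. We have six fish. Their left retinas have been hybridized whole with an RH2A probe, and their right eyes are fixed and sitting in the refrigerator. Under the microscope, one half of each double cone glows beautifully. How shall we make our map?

Those glowing cells are the survivors of a harsh procedure. Hybridization apparently strips away photoreceptors, so counting labels can lower densities and, where loss is patchy, move the peak. The evidence is limited, and there is no standard correction.

So let the left retinas tell you only which cones express RH2A. Compare fluorescence with brightfield in every region. If virtually every intact double cone has one positive member, mount the unhybridized right retinas and count double-cone pairs by shape. Pairs divided by frame area gives your RH2A density. Map that, and compare the eyes regionally to measure your own shortfall.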